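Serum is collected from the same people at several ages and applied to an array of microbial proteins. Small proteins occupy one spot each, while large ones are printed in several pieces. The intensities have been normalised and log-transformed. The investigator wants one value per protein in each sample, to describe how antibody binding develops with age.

Each piece has its own ceiling, and the brightest may reach it early. If that piece stays highest while the other k−1 gain d log units, the maximum gains nothing, and the winner never switches to warn you. The summed logs gain d(k−1), so their mean gains d(k−1)/k.

Therefore, correlate pieces across ages within each person, and plot them. Where a bright, flat piece accompanies changing ones, score (x₁ + … + xₖ)/k over all log signals, including the brightest. Evidence for this pattern is limited, so look before rescoring.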